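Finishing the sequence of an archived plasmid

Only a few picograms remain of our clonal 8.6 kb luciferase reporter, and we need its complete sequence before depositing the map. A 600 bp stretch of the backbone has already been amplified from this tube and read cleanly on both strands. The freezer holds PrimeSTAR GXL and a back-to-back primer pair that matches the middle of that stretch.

1. Check whether the primer sites need reading. Outward-facing primers overwrite about 50 bases. When those bases are unverified, use GXL with an inward-facing pair spanning about 130 bp, which also yields the whole circle with internal copies of both sites. Here they have already been read from this tube.
2. Amplify with the existing back-to-back pair, because it hides nothing unknown.
3. Purify and sequence the 8.6 kb band, which holds the rest of the plasmid.
4. Close the circle with the earlier reads, since they report the template's own bases at the join.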